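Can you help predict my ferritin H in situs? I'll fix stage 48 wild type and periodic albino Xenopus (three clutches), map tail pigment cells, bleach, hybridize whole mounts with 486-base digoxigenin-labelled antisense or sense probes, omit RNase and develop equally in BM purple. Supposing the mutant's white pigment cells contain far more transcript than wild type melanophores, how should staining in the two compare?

BM purple reports alkaline phosphatase activity, which should mark where anti-digoxigenin antibody has bound retained probe. More accessible transcript gives more precipitate until the reaction saturates, so equal development allows a qualitative comparison.

The cells' own contents could imitate or hide that signal. Melanin would obscure purple in wild type melanophores, and the reflecting platelets in white pigment cells can look dark in transmitted light. However, you bleach before staining, and the purine crystals are likely to be largely lost during processing. Any remnants should be distinguishable from blue-purple precipitate and would also appear with the sense probe, as would endogenous phosphatase activity or general probe trapping. Your prior map lets you find the cells once their pigment has gone.

Omitting RNase could leave some imperfect hybrids, and ferritin H is widely expressed, so expect some staining in surrounding tissue. To erase a large difference, that background would have to approach the white cells' signal or be developed to saturation. With a 486-base probe, stringent washes and a thin tail, that is unlikely. Related ferritin transcripts could contribute if they are very similar, but that mainly limits which gene copy you can name.

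If the white cells had no enrichment, their mapped positions would look much like bleached melanophores with the antisense probe, whether both were faint or both stained. If they merely trapped reagents, they would also stand out with the sense probe. Both outcomes are distinguishable from the one you hope for.

Given your premise, expect clearly stronger blue-purple antisense staining in the mutant's mapped white pigment cells, with wild type melanophores faint or indistinguishable from surrounding tissue, and little or no sense staining in either. The intensity will show the direction of the difference, though it won't give a fold change.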